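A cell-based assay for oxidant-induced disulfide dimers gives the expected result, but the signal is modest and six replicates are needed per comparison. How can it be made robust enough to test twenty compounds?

Enlarge the signal before adding replicates, starting with peroxide delivery if that is your oxidant. Pyruvate and serum consume it, so treat in warm HBSS with glucose, using fresh oxidant and a fixed volume and cell density. Run a small grid, such as 25 to 500 µM for 2, 5 and 15 minutes, and choose a dose giving about 70 to 80% of the maximum response. If the dimer is short-lived, try glucose-free buffer to slow its reduction, or glucose oxidase in glucose-containing buffer for sustained exposure.

Growth in 25 mM glucose can suppress some peroxide-induced disulfides even when treatment is in buffer, probably by supplying NADPH for their reduction. This depends on the target, so if you use high-glucose medium, compare cells grown for a few days and treated in 5.6 mM, with untreated controls for both.

Next, tighten the harvest. Stagger additions so that every well gets the same time, stop with cold PBS containing 50 mM NEM, and keep NEM in the lysis buffer. Quantify dimer as a fraction of dimer plus monomer in each lane, ideally by fluorescence, which cancels loading error. Running one lysate several times will show whether the remaining scatter comes from the blot or the cultures.

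Aim for a difference between controls of at least five standard deviations. Then test all twenty compounds in duplicate on two or three days, with untreated and oxidant-plus-vehicle controls on every gel. If the window stays small, low-dose auranofin can widen it, but may hide compounds acting through thioredoxin reductase.

Confirm hits with a dose response, a viability check and a cell-free test for direct oxidant scavenging.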